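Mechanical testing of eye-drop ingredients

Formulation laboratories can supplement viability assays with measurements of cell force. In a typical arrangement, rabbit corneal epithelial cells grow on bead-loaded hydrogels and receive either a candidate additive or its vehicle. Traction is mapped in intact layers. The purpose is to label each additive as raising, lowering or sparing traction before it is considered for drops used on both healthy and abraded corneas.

A label earned in intact layers may not apply to layers with gaps. Untreated epithelial traction can sink to roughly a third of its earlier value during closure. An additive that holds traction midway would thus lower it in an open layer and raise it in an intact one. This pattern is not established for corneal cells, so test for it directly.

Run additive and vehicle together at both about 80% and complete coverage, adjusting seeding so that culture age and exposure match. Start with two or three gels per condition and at least three independent preparations. Count only gap-free fields as complete.

Average root mean square traction beneath the cells by gel, then by preparation. Subtract ln(additive/vehicle) at 80% from its value at closure, and calculate a confidence interval across preparations.

Finally, graph both groups' absolute traction against coverage and cell density. If vehicle values fall while additive values stay level, with narrow intervals and above noise, record that treated layers lack the normal fall at closure. Give each additive a separate label for each state.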